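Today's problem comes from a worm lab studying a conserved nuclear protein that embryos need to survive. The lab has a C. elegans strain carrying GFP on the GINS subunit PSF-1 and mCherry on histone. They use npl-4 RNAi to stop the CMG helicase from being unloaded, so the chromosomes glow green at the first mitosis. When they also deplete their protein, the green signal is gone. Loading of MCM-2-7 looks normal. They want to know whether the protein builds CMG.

Many of you will say yes. But depleting SLD-2 also leaves little CMG at mitosis, and those embryos recruit GINS in S phase. Their trouble is switching the helicase on. Two different failures give one mitotic picture.

So we look earlier. In this embryo, replication starts on chromosomes still compact from meiosis, and unwinding opens them. Break either assembly or activation and they stay compact longer, which lets us see what is bound.

Deplete the protein, leaving out npl-4 RNAi. Film the female pronucleus, next to the polar body, from the end of meiosis II. Time decondensation, and compare chromosomal GINS with the surrounding nucleoplasm. Calibrate against untreated embryos, cdc-45 RNAi for failed assembly, and an mcm-10 deletion for slow activation.

Now, here is what to remember. If the chromosomes linger without GINS, assembly failed, provided licensing and nuclear GINS are normal. If they linger with GINS on them, suspect activation, and confirm that CDC-45 is there too. If they open on time, you still have to consider weak depletion or redundancy.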